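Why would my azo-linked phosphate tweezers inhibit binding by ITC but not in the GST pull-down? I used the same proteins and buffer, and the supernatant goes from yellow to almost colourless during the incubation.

Your tweezers are most likely sticking to the beads. Azo-linked tweezers can bind glutathione Sepharose itself, leaving too little to inhibit and possibly tethering prey to the resin. ITC has no resin to soak them up.

Spin down a sample and look at the pellet. Then incubate tweezers with buffer alone, bare beads, GST beads and your unbound protein, recording each supernatant's UV-visible spectrum. Also check whether tweezers make bare beads retain prey.

- Yellow beads mean adsorption. If bare beads take up the colour or retain prey, the pull-down can't judge that compound. Less resin or a different matrix, such as magnetic beads, may help, but repeat these controls. If only GST beads turn yellow, the tweezers are probably binding its lysines and arginines, so load less bait or switch to a small tag.
- Colour lost from both liquid and beads points to azo reduction. Look for glutathione left from purification, or longer exposure to DTT or TCEP than in the ITC. Desalt the proteins and omit the reductant if they tolerate it.
- A yellow pellet without beads means precipitation, probably with protein. Lower the concentrations and spin before adding resin.

If they stick, confirm the ITC by fluorescence anisotropy. Preincubate about 50 nM Cy5-labelled target peptide with 20 µM tweezers, since preformed complexes can resist displacement. Titrate in the partner, holding peptide and tweezers constant, and compare the apparent KD with and without tweezers. Watch total intensity for quenching.

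For compounds that pass the bead controls, preincubate the tweezers with their target, add about 5 µL of settled beads for just 15 to 30 minutes, and include tweezers in the washes. Check by absorbance that they remain in excess.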